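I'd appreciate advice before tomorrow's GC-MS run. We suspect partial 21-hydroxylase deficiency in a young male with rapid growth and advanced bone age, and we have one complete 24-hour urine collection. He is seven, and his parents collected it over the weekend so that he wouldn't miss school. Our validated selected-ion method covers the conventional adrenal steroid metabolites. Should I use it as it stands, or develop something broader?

Run your validated panel, concentrating on pregnanetriolone, pregnanetriol and 17-hydroxypregnanolone. Compare their excretion, and their ratios to cortisol metabolites, with reference ranges for boys his age. A broader search for heavily hydroxylated tetrahydroprogesterone is needed in deficient mice, whose adult adrenals lack CYP17A1 and therefore accumulate progesterone. Your patient is a schoolboy with that enzyme, so the suspected block would raise 17-hydroxyprogesterone and its familiar metabolites. No new assay is needed. His endocrinologist can confirm an abnormal profile with serum 17-hydroxyprogesterone and CYP21A2 testing.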